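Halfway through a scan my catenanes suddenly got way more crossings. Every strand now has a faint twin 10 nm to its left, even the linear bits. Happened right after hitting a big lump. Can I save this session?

Yes, very likely. The lump contaminated or chipped your tip, so it now images everything twice and creates false crossings. Your catenanes should be fine.

Withdraw, move several micrometres away and scan a clean area for a few minutes, as loose debris sometimes comes off. If the twins remain, change the probe, keeping the sample wet if you're in liquid. Check that a linear piece appears single before continuing, then use gentle force and steer clear of tall lumps.

Keep everything recorded before the collision, but exclude the doubled scan lines from your crossing counts, since filtering won't reliably recover them. If lumps are common on this disc, make a fresh deposition with filtered buffer before risking another tip.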